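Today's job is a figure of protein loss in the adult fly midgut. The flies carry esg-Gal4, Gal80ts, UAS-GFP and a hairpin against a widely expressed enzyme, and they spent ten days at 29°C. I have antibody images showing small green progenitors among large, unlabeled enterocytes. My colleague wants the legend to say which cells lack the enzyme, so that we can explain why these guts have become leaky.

I can't write "progenitors only" from the green channel. Gal4 activity below GFP visibility can still silence a gene, and enterocytes born from depleted progenitors may not have restored the enzyme. Gal80ts prevents neither after the shift. I am reminded of c587, whose RNAi depletes dark cap cells in the ovary even after cool rearing. That qualitative precedent cannot tell me what this driver does, so I need to measure it.

My priority is the enzyme signal in enterocytes, which I will identify by their large nuclei and Pdm1 staining. I need controls without the hairpin, matched for gut region, temperature schedule and imaging. For each cell type, I will divide background-subtracted knockdown intensity by background-subtracted control intensity. Enterocytes cannot be my internal standard while their status is unknown.

Then I will check a second hairpin and stain guts before the shift. If enterocytes are depleted, the legend will say so, and the leak could originate there too. Narrowing it down would require another driver or cell-specific rescue, verified by staining.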